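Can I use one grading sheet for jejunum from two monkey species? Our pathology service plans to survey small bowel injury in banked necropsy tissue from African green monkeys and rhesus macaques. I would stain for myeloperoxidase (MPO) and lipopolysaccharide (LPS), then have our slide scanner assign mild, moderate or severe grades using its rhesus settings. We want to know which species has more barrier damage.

Best answer: Find out what normal jejunum looks like in each species first. In one captive population of adult male green monkeys, uninfected colon carries as much LPS and MPO staining as colon from some rhesus with chronic SIV. Yet its epithelium is largely continuous, and the axillary nodes are nearly clean. Nobody can assume the same of jejunum, but if it holds there, your scanner could grade healthy tissue as injured.

I would adapt the colon procedure as follows.

1. For each animal, average percent positive area for LPS and MPO over 9–12 random lamina propria fields at 200×. Compare it with jejunum from healthy, uninfected members of its own species. This is the most important change, although it cannot expose a leak that the reference animals share.
2. Stain for claudin-3. In 3–4 stitched composites per animal at 100×, divide unstained epithelial length by total epithelial length and multiply by 100. This measures breaks in the lining.
3. Stain the gut and an axillary node for LPS-core and E. coli to assess spread. A clean node cannot clear an animal by itself, since only some infected rhesus have high node LPS.
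4. If you still want one sheet, stain archived uninfected jejunum from both species beside known damaged jejunum for LPS and MPO. Use a single batch, negative controls, identical imaging and blinded scoring. A common cutoff may work if both baselines are similarly low and well below the damaged tissue. If they differ or overlap it, keep them separate.

Weigh departure from baseline, breaks and spread together, without insisting that all three be abnormal. For your survey, turn off the automatic grades, export the raw areas and start with the healthy jejunal blocks.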